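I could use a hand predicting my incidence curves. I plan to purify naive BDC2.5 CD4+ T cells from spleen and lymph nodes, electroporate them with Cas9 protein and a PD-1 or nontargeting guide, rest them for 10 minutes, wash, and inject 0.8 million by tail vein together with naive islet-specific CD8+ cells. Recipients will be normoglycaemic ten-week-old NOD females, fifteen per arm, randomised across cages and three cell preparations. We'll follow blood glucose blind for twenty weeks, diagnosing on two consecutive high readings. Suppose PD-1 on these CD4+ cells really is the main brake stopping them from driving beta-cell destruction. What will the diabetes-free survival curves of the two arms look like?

I first want to know whether the cells will lack PD-1 when it matters. Ten minutes is too short to finish editing, but Cas9 is already inside and keeps working after injection. Naive cells have little PD-1 to clear and induce it only after meeting antigen, so most editing should be complete before sustained inhibition becomes important.

Could unedited cells hide the effect? They would have to make up nearly all of the responding population. Even a modest 50% knockout would mean injecting 400,000 cells destined to lack the brake, and if PD-1 is the main restraint, these should expand at least as well as their unedited neighbours. Escape might delay disease somewhat, but is unlikely to mask it. Staining an aliquot after a few days' culture and activation would catch a failed guide.

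Next I ask what else differs between the arms. Electroporation injury and the CD8+ transfer are shared, and any extra help those CD8+ cells receive is a consequence of the knockout. The recipients' own autoimmunity is also shared, but it doesn't simply subtract out, because incidence has a ceiling. These females will be thirty weeks old at the end, when roughly 60–80% are spontaneously diabetic in many colonies. The transferred cells may bring that forward, so I wouldn't expect a flat control curve.

I expect the PD-1 curve to drop early and steeply, with most mice diabetic roughly two to six weeks after transfer. The nontargeting curve should stay high initially, then decline more gradually over the following months, probably with a majority affected by week twenty. The gap will therefore be widest early and narrow later. I'd monitor from the first week and compare time to diabetes, since final incidence alone would understate the effect.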